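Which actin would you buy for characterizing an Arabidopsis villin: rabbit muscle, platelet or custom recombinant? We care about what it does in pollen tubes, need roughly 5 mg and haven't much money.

Buy rabbit muscle actin. It's the cheapest, and most plant villin biochemistry has used it, so your results will be comparable. Platelet actin costs more without being meaningfully closer to plant actin, and 5 mg of custom recombinant could swallow your budget.

Get a little pyrene actin too, for use at 5 to 10% labeling. If you have an ultracentrifuge and expect to need more, purifying from acetone powder is cheaper still. Reconstitute lyophilized actin as needed, dialyze against G buffer, spin at 100,000 g for an hour, and use it within a week or two on ice. Gel filter it for nucleation assays, allowing for losses.

For relevance to pollen tubes, put your effort into the conditions. Test bundling, severing and capping in EGTA-buffered free calcium from about 0.1 to 10 µM, spanning shank to tip, with a calcium-free control. Include a pollen profilin in assembly assays, since most monomer in pollen is profilin-bound.

Plant actin becomes worthwhile if your results disagree with the pollen phenotype. I'd then repeat the key experiment with a little maize pollen actin, ideally from a collaborator. Reserve recombinant Arabidopsis actin, such as ACT1 made in a eukaryotic host, for claims about isoform specificity.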